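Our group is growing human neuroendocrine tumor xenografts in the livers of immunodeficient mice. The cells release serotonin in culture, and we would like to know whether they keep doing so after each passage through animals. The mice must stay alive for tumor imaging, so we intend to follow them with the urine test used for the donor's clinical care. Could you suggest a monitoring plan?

Although the tumor is human, a mouse clears what it secretes. The donor's test, urinary 5-HIAA, can read near baseline in mice bearing active serotonin-producing liver tumors, so you could wrongly decide that a passage had stopped secreting. Add a direct measurement of urinary serotonin.

1. At each passage, obtain individual 24-hour collections from engrafted mice and matched shams, and freeze them straight away.
2. Spin the thawed samples at 4°C and 2,000 × g for ten minutes, then adjust them to pH 2–3.
3. Measure the unconjugated serotonin by LC-MS/MS with a deuterated serotonin internal standard. Confirm on control urine that trace amounts are quantifiable.
4. Divide serotonin in nmol/L by the same sample's creatinine in mmol/L, take the natural logarithm, and compare the groups.

This approach comes from a different tumor model and has not worked uniformly across laboratories. Use your first passage to compare it with 5-HIAA before settling on either. If possible, include a nonsecreting xenograft, since tumor burden alone might affect the ratio.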